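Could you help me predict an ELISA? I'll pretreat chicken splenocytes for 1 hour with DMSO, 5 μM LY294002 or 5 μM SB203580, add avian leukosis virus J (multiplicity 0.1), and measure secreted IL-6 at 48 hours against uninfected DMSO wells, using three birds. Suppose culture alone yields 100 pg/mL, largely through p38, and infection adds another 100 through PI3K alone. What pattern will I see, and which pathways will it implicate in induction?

Both inhibitors will appear to block induction, although only PI3K mediates it. Expect roughly 100 pg/mL in uninfected DMSO wells, 200 in infected DMSO wells, 100 with virus plus LY294002, and 100 or a little more with virus plus SB203580, assuming effective inhibition.

LY294002 removes the 100 contributed by the virus and leaves the baseline. SB203580 removes most of the baseline and leaves the viral contribution. Could that baseline effect be large enough to mislead you? Here it is, because baseline makes up half the signal in infected wells, as much as the entire induction. Compared with uninfected DMSO wells, the two drugs look alike, and you would wrongly implicate p38. Using more birds would only reproduce the ambiguity.

Add uninfected wells with each inhibitor for every bird, and calculate infected minus uninfected within each treatment. The increment should be about 100 pg/mL with DMSO, near zero with LY294002 and still about 100 with SB203580. That comparison correctly assigns induction to PI3K and background secretion to p38.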